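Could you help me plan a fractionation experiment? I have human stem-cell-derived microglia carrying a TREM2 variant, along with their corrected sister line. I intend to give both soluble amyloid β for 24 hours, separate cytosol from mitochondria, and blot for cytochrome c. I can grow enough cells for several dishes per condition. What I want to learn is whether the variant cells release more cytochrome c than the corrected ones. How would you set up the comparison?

The usual approach is to compare cytosolic bands, but those show only the released protein that is still in the cytosol at harvest. After a day in soluble amyloid β, wild-type mouse N13 microglia lose roughly a third more mitochondrial cytochrome c than a P2X7-low variant, yet hold slightly less in their cytosol. Export in shed microvesicles is the likely reason, though leakage and debris from injured cells remain possible. This isn't established in human microglia, so check for it in yours.

1. Plate replicate treated and untreated dishes of each line, starting with 10^6 cells per 10 cm dish.
2. At 24 hours, prepare both fractions and confirm that the cytosol is free of mitochondrial contamination.
3. Blot the fractions at equal cell equivalents, so that each lane represents the same number of cells. Include VDAC, and confirm that treatment leaves it unchanged.
4. For each line, compare cytosolic gain (treated minus untreated) with mitochondrial loss (untreated minus treated) on the same scale.
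5. If they match in both lines, with scatter well below the difference you care about, keep the cytosolic readout.
6. Otherwise, compare mitochondrial losses. I would try 100 × (1 − treated/untreated), using mitochondrial cytochrome c divided by VDAC and each line's own controls.

Is this certain to give you true release? No. Mitochondrial loss reveals the difference that the cytosol misses in N13 cells, but degradation or reduced synthesis could also contribute to it, and the percentage formula is only a sensible starting point. Likewise, a shortfall in step 4 tells you that the cytosol misses protein, without telling you whether export, injury or degradation is responsible.

Keep every mitochondrial pellet, and rank your lines by mitochondrial loss unless the balance holds in both.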